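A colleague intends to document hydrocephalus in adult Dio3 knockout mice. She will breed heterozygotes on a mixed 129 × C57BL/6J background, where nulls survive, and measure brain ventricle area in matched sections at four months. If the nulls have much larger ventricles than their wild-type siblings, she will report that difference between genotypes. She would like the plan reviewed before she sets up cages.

The plan is sound. Sibling controls can mislead when a resemblance is taken as proof of normality. In C57BL/6J Dio3 intercrosses, for instance, all genotypes are underweight around E14.5, which only separate, matched wild-type matings reveal.

Her claim, however, would rest on a difference between adult siblings. An influence acting equally on the whole litter could not by itself enlarge the ventricles of just the nulls. She should measure the sections blind, account for litter and sex in the analysis, and proceed with the controls she has chosen.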